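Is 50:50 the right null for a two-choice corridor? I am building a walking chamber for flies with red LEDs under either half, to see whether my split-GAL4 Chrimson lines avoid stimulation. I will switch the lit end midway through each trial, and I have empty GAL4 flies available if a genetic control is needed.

Use empty split-GAL4 crossed to your Chrimson stock, reared and fed retinal identically, and interleaved with your lines in that corridor. In quadrant arenas, this control seeks red light while ordinary empty GAL4 does not. Your chamber may differ, so measure its baseline. Switching ends cannot cancel an attraction that moves with the light.

Subtract the control's mean preference from each line's. Beneath a light-seeking control, 50:50 could mean avoidance or just a stock without that bias. Report the difference, and repeat both genotypes with and without retinal before calling it aversion.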